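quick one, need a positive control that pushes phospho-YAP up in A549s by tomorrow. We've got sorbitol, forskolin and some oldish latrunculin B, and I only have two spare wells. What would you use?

I'd use latrunculin B in one well and forskolin in the other, assuming you already have an untreated sample. Give latrunculin at 1 µg/mL (about 2.5 µM) and forskolin at 10 µM, each for an hour. If one well must be your vehicle control, choose latrunculin.

Check it at 30 minutes, since obvious cell rounding tells you the old stock still works. If nothing has changed, add forskolin to that well for an hour. Skip sorbitol: 0.4 M usually raises phospho-YAP, but 0.1 M may lower it, and results vary between labs, so you'd need to check doses first.

Use subconfluent cells in serum, because crowding or starvation raises baseline phospho-YAP. Rounded cells detach easily, so aspirate gently, lyse directly in hot sample buffer, and compare pS127 with total YAP.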